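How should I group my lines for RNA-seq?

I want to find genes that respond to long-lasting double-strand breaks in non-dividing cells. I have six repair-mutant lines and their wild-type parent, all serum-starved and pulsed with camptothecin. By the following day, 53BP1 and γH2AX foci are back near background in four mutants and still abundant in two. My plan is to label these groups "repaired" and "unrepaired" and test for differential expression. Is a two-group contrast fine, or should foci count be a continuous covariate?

Foci form when kinases phosphorylate H2AX around a break and downstream factors, including 53BP1, gather on that chromatin. Your counts thus depend on both the breaks and each line's ability to keep marking them. One mutant may lose both marks with its DNA still broken. Your "repaired" group could then contain the most damaged line, and either model would inherit the error.

Before sequencing, put all seven lines through neutral comets, with particular attention to the four that cleared. Choose a dose giving clear, unsaturated tails, and use it for staining and RNA as well. Collect treated and vehicle samples at washout and 24 hours on at least three separate occasions, scoring apoptotic-looking comets apart. Your covariate is the treated minus vehicle mean tail moment at 24 hours.

If a line has tails without foci, verify its breaks by premature chromosome condensation and examine its expression separately. This mismatch rests on little evidence so far and may not occur in your panel, but foci alone cannot tell you. Label tail-free lines "no detectable excess breaks," since comets miss slight damage.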